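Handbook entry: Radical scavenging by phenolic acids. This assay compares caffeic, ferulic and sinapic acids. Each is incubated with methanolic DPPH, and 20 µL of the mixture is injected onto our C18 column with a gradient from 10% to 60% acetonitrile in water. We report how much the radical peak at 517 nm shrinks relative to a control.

1. First inject DPPH alone at 0.5–3 mM, in 0.5 mM steps, under this exact gradient without acid. Water-rich runs reduce the radical and can erase its peak even at 1 mM, so plate-reader concentrations are probably far too low.
2. Divide the radical area at 517 nm by the earlier DPPH-H area at 330 nm. This ratio climbs while system losses dominate.
3. Work where it levels off, after excluding detector saturation. Try 2.5 mM final, but trust your own curve, because that figure rests on one column.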